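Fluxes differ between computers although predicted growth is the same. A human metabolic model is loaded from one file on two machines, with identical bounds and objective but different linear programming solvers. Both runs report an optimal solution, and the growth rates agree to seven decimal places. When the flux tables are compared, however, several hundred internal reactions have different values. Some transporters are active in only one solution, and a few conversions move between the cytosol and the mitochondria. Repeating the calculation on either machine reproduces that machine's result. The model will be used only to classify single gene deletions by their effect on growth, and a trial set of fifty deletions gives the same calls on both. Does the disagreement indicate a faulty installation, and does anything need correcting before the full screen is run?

No, this does not indicate a faulty installation, and nothing needs correcting. You are seeing alternative optimal solutions. Flux balance analysis gives a unique maximum growth rate, but many flux distributions can usually achieve it. Human models have numerous parallel transporters and reactions duplicated between compartments, and each solver chooses reproducibly among these equivalent routes. Several hundred differences are unremarkable.

Your screen depends only on the maximum growth after each deletion, which is the same whichever route the solver picks. Agreement to seven decimal places and fifty matching calls are good evidence that both installations work.

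Run the full screen on whichever machine is faster, and record the model file, bounds, solver version and tolerances. Choose the classification threshold beforehand, for example calling a gene essential below 1% of wild-type growth, and treat values below about 1e-6 as numerical zero. Save the growth ratio and solver status for every deletion so that you can change the threshold without rerunning. An infeasible result usually means that the mutant cannot meet a required flux such as ATP maintenance, so it counts as lethal, whereas a timeout or numerical failure needs repeating.

Keep ordinary growth maximisation as the deletion method. MOMA and ROOM compare mutants with a reference flux distribution, so their calls can depend on which wild-type solution you supply. If you later want to interpret the fluxes themselves, parsimonious FBA reduces the ambiguity, and flux variability analysis shows which values are actually fixed. Neither is needed for this screen.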